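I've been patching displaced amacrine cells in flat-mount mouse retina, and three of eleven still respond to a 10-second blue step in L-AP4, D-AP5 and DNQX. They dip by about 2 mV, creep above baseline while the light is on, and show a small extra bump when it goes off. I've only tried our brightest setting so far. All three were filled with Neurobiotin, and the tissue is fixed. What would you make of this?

My best bet is two overlapping signals. The creep is probably melanopsin drive arriving through gap junctions from intrinsically photosensitive ganglion cells (ipRGCs), which couple to some displaced amacrines. The dip and bump are probably OFF input escaping the block. DNQX can leave OFF bipolar kainate receptors partly working, so light withdraws a little excitation that returns at offset. This may not happen in every preparation or cell type, so check with ACET as below. A light artefact at the silver wire is also possible, though less likely if the other eight cells were flat under identical conditions.

Start with the fixed tissue, using streptavidin plus antibodies to melanopsin and RBPMS. An RBPMS-negative soma with no axon running to the disc supports amacrine identity, and tracer in melanopsin-positive neighbours supports coupling. Amplify the melanopsin signal, since M4 to M6 cells stain weakly. Absent tracer spread won't exclude coupling.

Next time, dark-adapt, patch under infrared and try these in order:

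- Flash with the pipette just off the cell. If the dip persists clear of the tissue too, shield the wire and bath ground. If it appears only near the retina, suspect a photoreceptor field potential.
- Cover three or four log units of intensity, dimmest first, leaving two to five minutes between bright steps. Melanopsin responses start sooner as intensity rises and outlast the light by seconds, so check your existing traces for that tail.
- Wash in fresh blockers for 15 minutes and retest, then add 1 µM ACET to block GluK1 kainate receptors. Losing the dip and bump points to OFF pathway leak, while a melanopsin creep should remain. If the dip and bump survive, see whether they reverse near the chloride equilibrium potential, indicating inhibition.
- Finish with 50 to 100 µM meclofenamic acid for 20 to 30 minutes, which should remove a coupled response. It washes out poorly and can harm cells, so confirm that an ipRGC still responds.

If recordings won't last that long, compare preincubated and untreated pieces, targeting the morphology your three fills reveal.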